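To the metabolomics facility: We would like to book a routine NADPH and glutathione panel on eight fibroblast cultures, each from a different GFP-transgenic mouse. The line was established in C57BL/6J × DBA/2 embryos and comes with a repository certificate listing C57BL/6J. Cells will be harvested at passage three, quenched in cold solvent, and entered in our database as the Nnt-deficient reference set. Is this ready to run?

Reply: One entry in your plan, "Nnt-deficient", is a statement about a particular gene drawn from a certificate about overall background. Breeding a hybrid towards one parent strain dilutes the other's contribution without necessarily removing it, and cultured cells inherit whatever their donor kept.

K18-hACE2 mice illustrate the risk. Although described as C57BL/6J, they can have intact Nnt, probably a remnant of mixed ancestry. We don't know whether your line does, but DBA/2 offers a route. Carriers would put NNT-competent cells into your deficient baseline, which could make later comparisons understate the enzyme's contribution.

Please hold the booking until all eight donors have genotypes. DNA from a spare well of each culture will do. Run a PCR that detects both the intact and deleted alleles, with a known heterozygote as a control, and admit only deletion homozygotes to the reference set. List that result apart from the certified background, since the deletion doesn't prove strain purity. You can omit the test only for a donor whose parents are both verified deletion homozygotes.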